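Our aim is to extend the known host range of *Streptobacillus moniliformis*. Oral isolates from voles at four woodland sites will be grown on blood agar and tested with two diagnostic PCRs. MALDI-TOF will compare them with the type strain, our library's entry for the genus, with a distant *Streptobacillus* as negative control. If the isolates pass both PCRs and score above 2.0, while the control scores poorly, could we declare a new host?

The proposal carries its identifying tests into an unsurveyed population. That is where supposedly unique traits turn out to have other owners. In human retinal organoids lacking RB1, for instance, dividing cone precursors display ganglion cell markers, making ganglion cells appear to multiply.

Here an unlisted sister species could supply the signal, and *S. moniliformis* would be awarded a host it may not have. The control offers no protection: a library that rejects distant relatives can still accept a strain at about 89% genome identity, as can both PCRs. The proposed outcome would show only that voles carry *Streptobacillus*.

Evidence across laboratories is inconsistent, so please test this directly. Sequence nearly complete 16S, including the first 300 bases, expecting about 99.8% identity or more for true members; sisters can exceed 98%. Claim the host only if concatenated *groEL*, *recA* and *gyrB* also place the isolates among confirmed *S. moniliformis*.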